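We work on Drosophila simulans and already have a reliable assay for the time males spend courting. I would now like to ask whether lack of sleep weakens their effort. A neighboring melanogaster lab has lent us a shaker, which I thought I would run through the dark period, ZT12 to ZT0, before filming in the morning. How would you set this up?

Run the shaker for 16 hours, ZT12-ZT4, at 15 seconds per minute. In melanogaster, the night alone barely changes morning courtship, whereas ZT16-ZT4 weakens it and 16 hours suppresses it strongly, so your schedule could miss an effect. Give other males identical total shaking over ZT20-ZT4 at 30 seconds per minute, and film both groups with unshaken controls half an hour after stopping. If the eight-hour group courts far more, mechanical stress alone is an unlikely explanation. These timings come from one melanogaster strain, so pilot them in simulans.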